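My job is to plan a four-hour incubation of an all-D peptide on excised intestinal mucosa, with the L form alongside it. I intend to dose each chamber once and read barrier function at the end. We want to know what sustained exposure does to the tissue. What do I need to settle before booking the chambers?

I need to know whether the exposure really is sustained. Bonds between D-residues resist most mammalian peptidases, but glycine is achiral, so I should look at my peptide's ends. All-D larazotide still sheds its free terminal glycines on ischemia-injured pig jejunum ex vivo, and lasts only about twice as long as the L form. Its main fragment is different too, so I can't let the L form choose my analytes.

Labs get differing results, and other sequences may behave differently. I'll therefore put equal concentrations of both forms on matched tissue and in tissue-free chambers, then sample at 0, 30, 60, 120 and 240 minutes. My LC-MS list will cover each parent and the products shortened at either end or both.

Loss without tissue would send me after adsorption or chemical instability. Tissue-dependent loss without those fragments would send me after uptake, passage or other cuts. If the parent holds, I'll keep the four hours. If it falls while trimmed products rise, I'll fit the incubation to its measured half-life and try several doses instead of just raising one.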